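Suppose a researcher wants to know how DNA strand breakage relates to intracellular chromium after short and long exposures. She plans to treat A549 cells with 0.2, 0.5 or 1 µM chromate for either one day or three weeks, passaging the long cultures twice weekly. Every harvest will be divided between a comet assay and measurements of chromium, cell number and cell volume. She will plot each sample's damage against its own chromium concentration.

Trouble arises when internal chromium is inferred from the dose or the length of treatment. At 1 µM, passaged A549 cells settle near one third of their first-day level, so groups dosed alike are not matched internally.

Here, however, every point carries its own chromium measurement. A chronic sample containing less metal simply falls further left on the plot, and the two curves can be compared wherever their ranges overlap. No dose needs adjusting. She should keep her three concentrations and plot the data as planned.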